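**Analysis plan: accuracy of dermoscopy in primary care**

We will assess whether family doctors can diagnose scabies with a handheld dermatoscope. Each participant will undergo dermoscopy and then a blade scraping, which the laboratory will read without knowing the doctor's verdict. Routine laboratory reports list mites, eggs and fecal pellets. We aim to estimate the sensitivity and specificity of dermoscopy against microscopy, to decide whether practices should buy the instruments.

**Reference result.** Microscopy will count as positive if any of five separately recorded features is accepted: mites, complete eggs, pellet piles, mite fragments or eggshell fragments. Routine reporting can miss slides containing only blade-cut mites or hatched shells. Correct dermoscopic diagnoses in those participants would be scored as false positives, making specificity look too low.

**Reading.** Staff trained on reference images will examine potassium hydroxide mounts at 100×. Mite fragments will comprise isolated legs and pieces with or without mouthparts. Shell fragments will comprise joined or single halves, slivers and scraps. The last two will be photographed and read again before disposal. Pellet-only positives will require agreement between two experienced readers.

**Estimates.** Sensitivity will be the fraction of microscopy-positive participants with positive dermoscopy. Specificity will be the fraction of microscopy-negative participants with negative dermoscopy. We will recalculate both using the routine three features, and again without accepting slivers or scraps alone.

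**Limits.** The contribution of fragments is uncertain, so we will apply no external multiplier. Because scrapings can miss infestation, some apparent false positives may still have scabies.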